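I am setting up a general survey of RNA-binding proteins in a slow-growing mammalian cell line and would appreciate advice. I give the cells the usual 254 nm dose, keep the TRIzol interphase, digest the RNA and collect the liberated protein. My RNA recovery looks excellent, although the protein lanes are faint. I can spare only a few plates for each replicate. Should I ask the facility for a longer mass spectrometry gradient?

Change the crosslinker first. A few UV links can drag a transcript into the interphase while most of its proteins are lost, so your RNA yield is misleading. Extra instrument time cannot recover them.

Treat the cells with 0.1% formaldehyde in PBS for 10 minutes at room temperature, then with 125 mM glycine for 5 minutes. Expect substantially more protein.

After three separations, methanol-precipitate the interphase and dissolve it in 100 µL of 100 mM triethylammonium bicarbonate, 1 mM MgCl₂ and 1% SDS. Heat at 95 °C for 20 minutes and cool. Add 2 µg RNase A/T1 for two hours at 37 °C and another 2 µg overnight, then separate again and precipitate the organic phase.

Purity has been examined with only a few markers in one line, so blot equal fractions beside UV, uncrosslinked and no-RNase samples. You want SRSF1 to appear only after digestion, with no actin or histone H3.

Run your survey on the fixed material. Since indirect partners can come along, return to UV to confirm that your best hits contact RNA themselves.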